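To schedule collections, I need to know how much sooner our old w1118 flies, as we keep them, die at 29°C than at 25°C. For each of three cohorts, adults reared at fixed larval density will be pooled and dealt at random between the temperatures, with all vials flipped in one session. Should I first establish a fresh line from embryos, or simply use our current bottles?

Larval crowding is the usual concern, but your fixed density deals with it.

Relying on an old stock gave me more pause, because its unrecognized ailments can masquerade as experimental effects. Symptomless Nora virus, for instance, probably shortens life enough that an infected control makes a separately kept mutant look 30–60% longer-lived. Such comparisons need RT-qPCR, bleaching and retesting.

That error depends on the groups coming from stocks with different histories, and yours come from one randomized pool. Whatever they carry starts out on both sides. If warmth makes it more costly, that is part of how your flies respond, and belongs in your schedule. A fresh line might describe them less well.

Use your current bottles, divide the flies as planned, and compare the cohort medians.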